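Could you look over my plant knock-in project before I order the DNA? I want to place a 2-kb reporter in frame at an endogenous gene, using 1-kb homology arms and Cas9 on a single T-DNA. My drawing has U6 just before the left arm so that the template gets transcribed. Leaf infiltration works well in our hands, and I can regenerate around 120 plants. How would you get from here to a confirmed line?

Order a second donor with U6 outside the right arm, reading antisense to the insert, along with a promoterless control. Placement can make the difference between no benefit and a roughly fourfold one, so your drawing alone could lead you to abandon a useful promoter.

Give each complete module flanking guide sites, and put an intron in the reporter. Infiltrate with the nuclease and guides unchanged, wait two days, and calculate each donor's activity relative to the control. Choose after at least three independent experiments. The right end is the better default, though it is not established for every locus.

For more efficiency, consider staggered-cutting vCas9 and tethering. To tether, flank the donor with piggyBac terminal repeats and fuse integration-defective piggyBac transposase to the C-terminus of Cas9, since an N-terminal fusion can impair cutting. Do not multiply the expected gains.

A 95% chance of a line takes ln(0.05)/ln(1−p) plants at frequency p, so your 120 cover frequencies down to about 2.5%. Sequence both junctions with primers outside the arms, verify full-length insertion, and check segregation in the offspring.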